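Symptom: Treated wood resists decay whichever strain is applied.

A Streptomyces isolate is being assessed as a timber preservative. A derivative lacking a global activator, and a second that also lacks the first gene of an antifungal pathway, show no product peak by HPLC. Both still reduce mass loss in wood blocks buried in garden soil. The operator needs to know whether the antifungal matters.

Delete a late pathway gene in frame in the activator mutant, and repeat the burial with all three strains. Choose a step beyond every stable intermediate that could enter the cell. Wood or soil organisms may supply such an intermediate, and late enzymes can stay active without the activator. Neither the early deletion nor a blank chromatogram from pure culture excludes production underground.

Next, culture each strain with and without the intermediate. If it is unknown, use wild-type extract diluted until inactive alone. Include solvent and extract-only controls, and measure the product as well as antifungal activity.

If only the late deletion increases decay, and feeding rescues every strain except that one, the product is probably being finished from imported material. If the late mutant preserves wood equally well, the product is probably dispensable under these conditions.

Confirm any loss by complementing the gene, comparing colonization and assaying the blocks for intermediate and product. Evidence for this route in soil is narrow and comes from another bacterium, so test it before assuming it applies.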